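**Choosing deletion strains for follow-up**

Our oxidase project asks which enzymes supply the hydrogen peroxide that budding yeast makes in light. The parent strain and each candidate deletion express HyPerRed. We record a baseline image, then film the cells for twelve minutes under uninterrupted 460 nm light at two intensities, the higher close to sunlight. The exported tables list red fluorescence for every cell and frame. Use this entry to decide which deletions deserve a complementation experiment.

Rank strains only after correcting for bleaching. Oxidation brightens HyPerRed about twofold at most, while blue light keeps destroying its fluorescence. Expect raw traces to hold level for roughly two minutes and then fall, faster under stronger light, even as peroxide accumulates. A search for lost brightening would therefore fail even in the parent.

1. **Record each strain expressing the insensitive C199S variant at both intensities.** Match all settings and timing. Everything depends on this reference, because a decay curve fitted to the active sensor would remove real signal too.
2. **Normalize both probes.** Calculate f(t) = F(t)/F(before) from each cell's median fluorescence to remove expression differences.
3. **Divide by the matching control.** Calculate R(t) = f_sensor(t)/mean[f_C199S(t)] for the same strain, intensity and time. Peroxide makes the sensor fade less than the control, which puts R above 1.
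4. **Plot mean R and its uncertainty beside both uncorrected traces.** This shows whether an apparent hit comes from an unusual control.
5. **Test sensor against control using the per-cell f values.** These retain the scatter of both groups. Use a Mann–Whitney test if bright cells skew the distribution.
6. **Shortlist deletions that reproducibly bring R closer to 1 than the parent.** Losing a source should reduce the corrected response. A strain lacking the oxidase Pox1 is a useful benchmark.
7. **Add 0.4 mM peroxide under minimal illumination.** Advance candidates whose active sensor still responds normally while C199S does not, because this excludes a sensor that simply fails in that strain.

The evidence for the trace shape is limited, so measure the plateau and fading rate on our microscope. R assumes that both probes bleach alike, and it cannot be read as a concentration.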